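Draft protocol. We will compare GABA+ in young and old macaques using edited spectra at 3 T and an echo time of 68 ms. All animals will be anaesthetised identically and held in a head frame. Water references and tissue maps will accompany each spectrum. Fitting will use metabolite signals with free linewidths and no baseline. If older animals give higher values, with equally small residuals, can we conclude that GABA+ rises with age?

Comments. Unequal movement is the obvious worry, but anaesthesia and the frame take care of it. My concern is that the model's ingredients are assumed, since a fit makes up for a false assumption by shifting its free parameters. Virologists who count founding genomes with two coloured reporters get too few if they wrongly assume that both colours contribute equally.

Your model assumes away macromolecules and any signal at 3.2 ppm. In humans, GABA probably widens to absorb both, leaving clean residuals while following individual differences less well. That is only a suspicion in macaques, but a change at 3.2 ppm could pass for ageing of GABA+. Small residuals cannot exclude this, so assess the component itself.

1. Overlay mean data, components and residuals for each age group. Distrust GABA that extends over 3.2 ppm.
2. Refit with a stiff baseline and a two-proton macromolecule Gaussian at 3.0 ppm, starting from the human width of 14 Hz. Report the sum with GABA, and repeat the overlay.
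3. If numbers allow, compare each method's rank correlation with grey matter fraction, using water-referenced values without tissue correction. Otherwise rely on the overlays.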